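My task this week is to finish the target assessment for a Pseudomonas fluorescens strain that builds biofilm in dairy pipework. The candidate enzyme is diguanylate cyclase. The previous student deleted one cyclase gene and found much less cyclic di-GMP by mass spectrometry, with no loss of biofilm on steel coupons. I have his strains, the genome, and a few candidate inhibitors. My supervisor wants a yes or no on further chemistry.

My first impulse is to say no, since the product fell and the biofilm stayed. But that only shows that this copy feeds the bulk pool. Another could contribute almost nothing measurable and still control attachment. I know that in Acinetobacter baumannii the PPK1 that matters for biofilm is the one that matters less for total polyphosphate. That evidence is narrow, and results from other groups are mixed, so I need to test the idea in my own organism.

First, I will search the genome by protein similarity, list every enzyme that could make the product, and confirm which one he deleted. I cannot rely on gene names.

Second, I will test a mutant of each copy, recording cyclic di-GMP and biofilm separately. This is the step that matters most, because discarding mutants with normal product could lose the one I want. If no single mutant changes biofilm, I will make combined mutants.

Third, I will match colony variant and passage history, and compare fresh with passaged cultures, so that handling does not pass for a genetic effect.

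Fourth, I will verify an inhibitor against each purified isoform and use dose-response and growth curves to choose a dose that spares growth. The parent and every mutant will receive vehicle or inhibitor.

Fifth, I will run a two-way ANOVA, biofilm = genotype + treatment + genotype × treatment, followed by Tukey comparisons. I am looking for a mutant that resembles the treated parent and loses nothing more on treatment, with enough signal left to show a further loss. If it still responds, the compound has another target, perhaps another copy.

Finally, I will complement that mutant or test an independent allele, and write conclusions for each isoform and endpoint. For now, I will tell my supervisor that we cannot reject the family until every copy is covered.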